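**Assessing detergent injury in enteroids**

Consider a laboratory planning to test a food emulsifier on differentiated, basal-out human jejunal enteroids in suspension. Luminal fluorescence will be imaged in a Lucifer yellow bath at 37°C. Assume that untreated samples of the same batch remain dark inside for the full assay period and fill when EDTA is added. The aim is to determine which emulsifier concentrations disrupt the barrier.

The decisive detail is that untreated lumens remain dark until EDTA opens the junctions. This batch therefore excludes Lucifer yellow when intact and admits it when disrupted, which is exactly what an exclusion assay requires.

The control matters because differentiated, basal-out human jejunal enteroids in suspension can accumulate this dye at 37°C behind a working barrier. In cultures that do so, brightness alone is no evidence of injury, and the barrier is judged by retention after washing. Results are not uniform between laboratories, so each must let its own EDTA comparison settle the matter. Here the comparison favors exclusion, and intact enteroids would contain no dye to retain.

Keep all samples in the dye and image them after equal incubation times with identical settings. Include vehicle and EDTA samples in each run to confirm that the behavior holds. For every emulsifier concentration, calculate the fraction of lumens that fill. The laboratory should proceed with exclusion scoring and treat filling above the vehicle level as barrier disruption.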